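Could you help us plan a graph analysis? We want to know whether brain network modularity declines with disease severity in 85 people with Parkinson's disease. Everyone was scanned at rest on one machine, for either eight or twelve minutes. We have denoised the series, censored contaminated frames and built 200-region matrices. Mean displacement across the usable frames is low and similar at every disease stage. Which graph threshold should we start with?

First test whether your edges vary with the amount of censoring. Low displacement in usable frames can coexist with heavy losses, since the worst frames no longer count. If sicker patients lost more, noisier edges could alter modularity and mimic progression at whichever threshold you choose.

1. Across patients, correlate each edge with censored frame count, fraction retained and mean displacement.

2. Reshuffle each measure repeatedly to generate chance correlations. Seek more than 95% shared area between the real and chance densities for every measure. This target is a rule of thumb.

3. After any failure, reconsider denoising and exclude unusable scans or extreme cases, including retention over three interquartile ranges below the first quartile. Use the fraction here, because counts would penalise your twelve-minute scans.

4. Retest all three. If necessary, remove the least complete scans singly until they pass, but switch denoising if that would cost many patients.

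5. Freeze the sample, record overlaps before and after, and calculate modularity across several prespecified graph densities. Plot it against retention as well, since passing does not certify graph measures.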